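This method is for preparing acid-fast smears of mycobacteria grown in albumin-containing broth, such as supplemented MGIT medium, for Ziehl-Neelsen or Kinyoun staining. With heat fixation alone, expect low counts, with about a third of smears from positive cultures reading falsely negative. Adding UV-C after heating leaves many more bacilli visible and virtually eliminates those misses.

UV-C turns the medium's albumin into a film that stays on glass through staining, which heat alone does poorly. The film probably holds bacilli that would otherwise wash off. Broth with standard OADC enrichment already contains about 0.5% bovine serum albumin and needs no extra adhesive.

One way to prepare the smear is to spread a drop over a circle 1 cm across, air-dry it and heat-fix it at 65°C for 2 hours. After heat fixation, expose the slide to UV-C, uncovered and smear side up, then stain as usual. Do not assume that fixation has killed the cells.

In a crosslinker, start with 10 minutes at about 3.5 mW/cm², or about 2.1 J/cm². Under a biosafety cabinet's germicidal lamp, start with at least 4 hours. These exposures fix the film from cell-free medium, but lamps vary, and the best time for retaining bacilli may differ.

Expect a hazy smear, which can have a darker background and hold more debris and contaminants. To confirm that your lamp delivers enough, count bacilli in 100 fields on paired smears from positive broth, one exposed and one masked with paper, and check the dose and albumin if both wash clear. Include uninoculated medium to reveal artifacts or carryover.

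The benefit holds for positive clinical MGIT cultures and can appear with both tuberculous and nontuberculous species. Plain MGIT base broth gains no appreciable film from UV-C, so for albumin-free media or washed cells, try adding about 0.5% bovine serum albumin first. UV can weaken acid-fast staining, so compare paired slides before extending the method to direct specimens or sparse suspensions. Likewise, keep a coated slide or chemical fixative that already works unless a comparison favors UV-C.

Heat alone is reasonable where paired counts show that it already retains plenty of bacilli. Otherwise, follow heat fixation with UV-C by default for smears of albumin-containing mycobacterial broth.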